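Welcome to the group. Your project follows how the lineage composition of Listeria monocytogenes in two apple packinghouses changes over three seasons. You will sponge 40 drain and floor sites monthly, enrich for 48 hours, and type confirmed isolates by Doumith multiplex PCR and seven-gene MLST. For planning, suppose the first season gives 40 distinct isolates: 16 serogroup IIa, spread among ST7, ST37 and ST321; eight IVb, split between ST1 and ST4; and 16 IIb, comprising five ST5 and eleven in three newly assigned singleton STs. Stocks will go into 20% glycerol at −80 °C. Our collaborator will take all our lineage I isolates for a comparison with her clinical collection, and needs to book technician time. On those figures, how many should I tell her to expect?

Serogroups IIb and IVb normally belong to lineage I and IIa to lineage II, which would give 24 isolates. For most of the collection, the sequence types confirm this independently. ST7, ST37 and ST321 are established lineage II types, so those 16 are excluded. ST1, ST4 and ST5 are established lineage I types, so the eight IVb and five ST5 isolates make a secure 13.

Enrichment can favour some strains, but that affects how well the collection represents the packinghouses, not the number of isolates already typed. Repeated recovery of a resident strain would reduce diversity, but the collaborator is taking every isolate. Losses in glycerol at −80 °C should be negligible.

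The remaining eleven would count as lineage I solely because of their PCR pattern. The Doumith assay scores a few marker genes as a proxy for serotype, and strains from lineages III and IV can give misleading patterns. That would matter little for members of a familiar clonal complex, but these are new singletons, with no close relative to corroborate the assignment. Lineage I is comparatively clonal and heavily sampled, whereas III and IV are diverse and sparsely sampled, so three new singletons from premises receiving orchard material warrant some doubt. They may well be lineage I, since novelty alone does not establish distant ancestry. If they are not, however, a repeat PCR would give the same reassuring bands, and a difference between lineages could later be read as a difference between environmental and clinical strains.

Settling this needs no bench work, because MLST will already have supplied the sequences. Concatenating the seven loci for each new ST and placing them in a tree with references from all four lineages should take an afternoon. Those three placements decide all eleven isolates, nearly half the potential shipment.

She should be told to book for 13 now, with up to eleven more, for a maximum of 24, to be confirmed once that tree is drawn. On the planning figures, confidence in the 13 is very high, while the rest remain plausible but unverified.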